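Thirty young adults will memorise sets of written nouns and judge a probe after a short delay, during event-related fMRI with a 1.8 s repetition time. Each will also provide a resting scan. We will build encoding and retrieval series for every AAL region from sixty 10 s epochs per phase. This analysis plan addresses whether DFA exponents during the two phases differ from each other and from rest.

Rest will be cut into sixty nonoverlapping 10 s pieces and shuffled, while task epochs will stay in order. All three series will undergo quadratic DFA over the same small scales. Intact runs are unsuitable baselines, because splicing generally raises the task exponent in this paradigm, and most of the task-rest gap disappears when both are segmented. Visual and motor regions nevertheless stay well below rest during verbal encoding, which a global mean could hide. We will therefore report global and regional contrasts among the three segmented series, described as condition differences.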